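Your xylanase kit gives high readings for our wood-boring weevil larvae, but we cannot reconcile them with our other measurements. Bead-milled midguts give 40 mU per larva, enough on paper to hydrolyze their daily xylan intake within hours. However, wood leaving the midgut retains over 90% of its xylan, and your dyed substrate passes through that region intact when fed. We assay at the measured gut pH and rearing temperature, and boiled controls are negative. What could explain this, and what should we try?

Most likely, bead milling whole midguts releases xylanase that never meets the food. Wood lies inside the peritrophic membrane, away from enzymes in the gut wall, which probably finish off soluble fragments. The wall can hold most of a midgut's activity, though this varies by species, and milling also breaks open microbes. Your fed substrate surviving points the same way, since lignin shielding would protect only the xylan in wood. Less likely, a luminal inhibitor is diluted out in the assay, or food passes too quickly.

To separate these, open about ten fresh, unfrozen midguts in cold isotonic saline, slitting the peritrophic membrane too. Rinse out the contents without scraping, keeping the wall and any pouches apart. Spin the contents at 10,000 g for five minutes and save the supernatant. Bead mill the pellet and rinsed wall separately, then assay all three per larva alongside whole midgut.

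Activity mainly in the wall suggests epithelial or stored enzyme, or resident symbionts, while activity in the pellet suggests microbes or particle-bound enzyme. Either way, report the 40 mU as total extractable activity and use unmilled contents, wood particles included, to estimate digestion.

If the supernatant is strongly active, test nearly undiluted gut fluid with a known xylanase spike. Poor recovery that improves on dilution indicates inhibition. If recovery is good, time a dyed meal through the midgut and redo the calculation using that interval and the rate on wood, as kit substrates give optimistic rates.

Also compare xylan in food and frass against lignin. These larvae may use little xylan, or digestion may happen in the hindgut, so compare its contents with those of the midgut.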